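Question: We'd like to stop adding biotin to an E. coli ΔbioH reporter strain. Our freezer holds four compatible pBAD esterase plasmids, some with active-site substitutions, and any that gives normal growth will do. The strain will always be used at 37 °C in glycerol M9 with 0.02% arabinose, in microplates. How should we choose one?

Best answer: Damaged enzymes in abundance can pass an undemanding test on leftover activity alone. A little goes a long way in plant cells too, where leakage from an uninduced auxin gene can already stimulate growth. With biotin needed only in traces, even an esterase missing its catalytic serine may complement under induction, which misleads anyone assigning catalytic residues.

You, however, only want growth in that particular medium. A poor enzyme that makes enough biotin there is a correct answer to your question.

Run growth curves in your working medium, with its arabinose and without biotin. Include empty vector and a biotin-fed culture, and pick a plasmid that keeps pace with the latter.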